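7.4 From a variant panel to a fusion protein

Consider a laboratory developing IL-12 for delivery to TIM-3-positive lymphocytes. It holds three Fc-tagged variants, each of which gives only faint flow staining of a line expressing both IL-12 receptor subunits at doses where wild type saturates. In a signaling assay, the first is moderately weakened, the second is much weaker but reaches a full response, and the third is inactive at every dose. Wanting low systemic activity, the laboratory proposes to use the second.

A potency curve reflects both attachment to the cell and activation of the receptor, and a targeting antibody chiefly repairs attachment. Choosing by potency therefore goes wrong when a weak variant still binds cells normally, as can happen when only its IL-12Rβ2 contact is damaged. Here all three variants stain cells with the complete receptor poorly. None is already tethered, and the laboratory can choose among them by signaling, as proposed.

The second variant is the reasonable lead. It should have less untargeted activity than the first, and unlike the third it demonstrably activates the receptor.

Development then follows the usual course. The variant is fused to anti-TIM-3 and to a matched irrelevant antibody, and both are titrated on reporters with and without TIM-3. The control EC50 divided by the targeted EC50 gives the benefit, whose size cannot be read from the degree of attenuation. That benefit should require TIM-3, decline with free blocking antibody, and be confined to antigen-positive cells in a mixed T-cell culture.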